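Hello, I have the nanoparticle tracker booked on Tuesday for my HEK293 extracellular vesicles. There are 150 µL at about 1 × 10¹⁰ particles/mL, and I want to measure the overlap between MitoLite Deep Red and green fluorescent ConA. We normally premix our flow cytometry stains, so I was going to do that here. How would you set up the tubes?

Skip the premix, because ConA can wipe out most MitoLite counts even though it binds something else. Put 1 µL of MitoLite working solution into 10 µL of vesicles and keep them dark. Wait an hour (the best gap isn't known), then add 1 µL of ConA. An hour later, top up to 1 mL with PBS and measure.

Alongside, make replicate MitoLite-only and ConA-only tubes with equivalent volumes and timing. Before trusting the overlap, confirm that each color's count, relative to scatter, holds up against its one-dye tube.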